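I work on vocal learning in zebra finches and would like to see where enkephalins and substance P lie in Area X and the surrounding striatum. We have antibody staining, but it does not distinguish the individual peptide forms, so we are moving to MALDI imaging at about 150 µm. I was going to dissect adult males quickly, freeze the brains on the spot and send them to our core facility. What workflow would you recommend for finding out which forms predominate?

The peaks in a tissue spectrum come both from peptides the bird made and from pieces that enzymes produced after death. Quick freezing leaves those enzymes intact, so fragments can be inflated severalfold while their parents dwindle. You could easily mistake a breakdown product for the predominant form.

Denature the enzymes before anything is frozen. Set up a conductive heat stabilizer at 95 °C beside your dissection area. Transfer the intact brain to the holder, draw the vacuum and begin heating at a fixed delay of no more than sixty seconds after decapitation. Choose the fresh-tissue setting that preserves structure, and let the instrument time the full cycle. Afterward, freeze the brain and keep it at −80 °C.

I am extrapolating from rodents, so try this first beside a few directly frozen finch brains. Calculate substance P(1–9) over full-length substance P within each region, expecting the numerator to fall and the denominator to rise. Also confirm that Area X remains recognizable, although mild compression and small cavities should be acceptable at your resolution.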